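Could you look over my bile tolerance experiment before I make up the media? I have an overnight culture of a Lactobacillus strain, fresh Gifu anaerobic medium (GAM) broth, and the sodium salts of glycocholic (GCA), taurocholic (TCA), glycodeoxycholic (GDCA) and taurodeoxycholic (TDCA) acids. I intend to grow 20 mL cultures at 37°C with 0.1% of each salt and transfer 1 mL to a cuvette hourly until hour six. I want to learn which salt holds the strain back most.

Giving every salt the same 0.1% dose is the customary design, but it could cost you the GDCA curve. GAM cultures with that much GDCA can set gradually during incubation, until you can no longer draw a representative millilitre. Readings taken as the culture thickens are wrong by an unknown amount in an unknown direction. Neither a blank nor plating the same material will rescue them.

Here is what I would do.

1. Put 10 mg of GDCA in each 20 mL culture, giving 0.05%, which should let you sample through hour six. Use 20 mg of GCA, TCA or TDCA, giving 0.1%. You need not reduce TDCA just because it is also a deoxycholate, even if your strain makes bile salt hydrolase.
2. Since you want to compare the salts directly, add a series with all four at about 1 mM, using the formula weights on your bottles. For GDCA, this is close to 0.05%.
3. Spend a day checking each mixture with and without bacteria. Tip and pipette every tube hourly for six hours. The warning rests on very little evidence, so this is how you learn whether it applies to your materials. A sterile tube that gels points to the medium, whereas gelling confined to cultures suggests acid production or bile salt hydrolysis. In either case, reduce the dose and check again.
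4. Run the experiment in replicate alongside bile-free cultures. Subtract the appropriate sterile blank from each OD600, divide treated by control at the same hour, and multiply by 100.
5. Identify the most inhibitory salt from the 1 mM series. Call the result relative turbidity unless colony counts show that cells died.

Should you later need GDCA at 0.1% or above, switch to MRS agar containing about 0.1–0.75%. Incubate anaerobically for five days and record the lowest concentration that prevents growth.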